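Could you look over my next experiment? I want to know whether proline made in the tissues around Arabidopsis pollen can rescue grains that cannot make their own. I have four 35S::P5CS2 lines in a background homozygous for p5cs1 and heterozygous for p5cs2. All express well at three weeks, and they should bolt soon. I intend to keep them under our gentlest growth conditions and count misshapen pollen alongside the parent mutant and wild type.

Change the watering first. Once flowering begins, give 100 mM NaCl (5.84 g per liter) twice a week until you finish. Strong early expression can vanish at flowering, so gentle conditions favor a finding of no rescue, and dropping silenced lines could cost you all four. Mild salt can restore floral proline without evidently worsening the pollen defect. The evidence comes from one laboratory, so confirm recovery yourself.

1. Grow every genotype with and without salt. Because salt induces native P5CS1, make the salted parent mutant your main comparison.
2. Assay proline in three or more inflorescence samples per group, and ideally in stage 9–10 anthers and pollen. Failed rescue is uninformative unless salted transgenics clearly beat salted mutants and approach unstressed wild type.
3. Score flowers formed under treatment, lowering the dose if wild-type pollen deteriorates. Check with promoter-GUS that the expression pattern has not moved.
4. Pollinate wild-type pistils. Full rescue would raise p5cs2 transmission from almost nothing to half.
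5. Include a pollen-specific driver as a positive control, and a tapetum driver before generalizing about surrounding tissues.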